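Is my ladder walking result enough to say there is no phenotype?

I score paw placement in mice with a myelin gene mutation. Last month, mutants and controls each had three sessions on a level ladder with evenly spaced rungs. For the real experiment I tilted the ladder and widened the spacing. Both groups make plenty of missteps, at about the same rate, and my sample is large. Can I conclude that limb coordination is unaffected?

Best answer: Not yet. Last month's sessions may have taught your mutants enough to offset a real impairment, even with the ladder reconfigured. Controls practised too, but may have had less to gain. Extra animals won't remove that bias.

Your cleanest check is a ladder-naive cohort of matching age. Otherwise, try something hard that yours have never met, such as a rapidly reversing rotarod, and rerun the ladder alongside it. If only the fresh cohort or task reveals trouble, suspect compensation. For now, say that previously trained mice showed no detectable difference and that practice could have concealed one.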